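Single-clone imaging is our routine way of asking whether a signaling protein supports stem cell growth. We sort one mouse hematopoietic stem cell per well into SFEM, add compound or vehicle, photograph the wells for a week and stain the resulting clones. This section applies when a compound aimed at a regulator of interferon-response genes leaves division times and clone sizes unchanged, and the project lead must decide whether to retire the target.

Most people would first rerun the plate with more compound, but that can fail even when the target matters. In albumin-containing SFEM, a founder's progeny differentiate and release inflammatory cytokines, which may make up for the blocked signal.

1. Sort each donor into both SFEM and polyvinyl alcohol (PVA) medium, with and without compound. This is the decisive step, because PVA limits differentiation and inflammation. Use F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Set the working dose in PVA, where a hidden effect has the better chance of showing.
3. Score phenotypic stem cells per founder, including founders that died, because large clones may consist mostly of differentiated cells.
4. Compare log(treated yield / vehicle yield) between media within donors, since wells from one mouse are not independent replicates. If PVA gives reliably lower values, keep the target and try a second inhibitor.
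5. Assay supernatant cytokines and unbound compound. Cytokine compensation is unproven, especially in small clones, and albumin binding could produce the same pattern.
6. Name the medium in your decision, because the finding may not hold in vivo.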